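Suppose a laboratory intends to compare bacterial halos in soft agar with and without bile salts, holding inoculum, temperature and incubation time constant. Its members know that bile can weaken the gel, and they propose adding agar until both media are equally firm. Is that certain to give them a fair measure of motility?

It is the right first attempt, though success is not assured. Write halo diameter as D(b, f), where b is the bile dose and f is firmness. Bile at just 0.1% can lower the firmness of 0.3% agar from f₀ to f₁, and halos can widen. The ordinary comparison gives:

Δ = D(b, f₁) − D(0, f₀).

Two inputs have changed together. Adding and subtracting D(b, f₀) separates them:

Δ = [D(b, f₁) − D(b, f₀)] + [D(b, f₀) − D(0, f₀)].

The first bracket varies firmness at fixed bile, and the second varies bile at fixed firmness. To estimate the new term, add agar to the bile medium until identical beads sink equally far in uninoculated bile and control gels, over a fixed time at assay temperature. Matching by halo size would force the second bracket to zero.

If the first bracket accounts for Δ, softening is probably responsible. Anything left in the second could involve wetting, growth or swimming. Run all three media, and claim altered motility only with support from growth rates and swimming filmed in broth.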